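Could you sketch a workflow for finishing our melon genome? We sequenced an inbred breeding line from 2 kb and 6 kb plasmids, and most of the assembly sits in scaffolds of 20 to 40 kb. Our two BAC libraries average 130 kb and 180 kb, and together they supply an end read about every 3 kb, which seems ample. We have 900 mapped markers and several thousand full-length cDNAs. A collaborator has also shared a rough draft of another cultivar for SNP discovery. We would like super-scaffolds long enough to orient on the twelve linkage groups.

Your collaborator's draft is the key resource, and it must go in before the BACs. Your BAC inserts are four to six times longer than a typical scaffold. Used now, they would hop over neighbors and build separate chains through the same region, each leaving gaps where the others belong. An end every 3 kb does not prevent that inflation. Nor would I count on a global position solver, since the scatter in insert size is comparable to a whole scaffold.

Accept a join at any stage only when two or more pieces of evidence support it.

First, exhaust the 2 kb links and then the 6 kb links.

Second, confirm that the draft was assembled independently of yours and agrees with your marker order. Its roughness matters little, because it will often continue across places where yours stops. If it proves rearranged and no other close cultivar is available, sequence 40 kb fosmid ends to replace the next two steps.

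Third, align the two assemblies. Measure divergence in single-copy regions to set the identity filter, then use dynamic programming to chain strong hits into unique anchors. Permit short interruptions where repeats differ.

Fourth, link those of your scaffolds that anchor one after another on a single draft scaffold. Adopt their order, direction and approximate separation. Leave the gaps as Ns, since imported bases would compromise your SNP work.

Fifth, bring in the 130 kb library, follow it with the 180 kb library, and assign the products to linkage groups.

Finally, estimate genome size from the starting scaffolds plus unassembled reads, and make sure the super-scaffolds do not greatly exceed it. Count cDNAs aligning unbroken to mapped sequence, and verify that few genes remain unplaced. Plot centimorgans against physical position to look for rearrangements the draft may have hidden. Where both original assemblies contradict the map in the same way, suspect the map.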